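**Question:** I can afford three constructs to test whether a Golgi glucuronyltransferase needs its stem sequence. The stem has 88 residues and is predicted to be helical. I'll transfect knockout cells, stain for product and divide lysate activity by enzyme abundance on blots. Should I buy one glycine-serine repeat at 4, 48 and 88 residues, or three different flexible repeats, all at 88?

**Best answer:** Unequal expression is the usual objection, but your normalization covers that for the lysate assay.

I'm more interested in what your replacements remove besides their target. A single structure often supports several functions, so breaking it can make any one of them look essential. The L95D mutation in an equine virus's Rev protein is meant to stop self-association, but also disrupts nuclear localization. RNA export then fails even where little self-association is needed.

Your extra loss is the helix's geometry. Eighty-eight helical residues span about 130 Å, while a flexible chain of that count can reach over 300 Å. All three full-count designs could fail for this shared reason, looking like independent proof that the sequence is required.

Buy the 4, 48 and 88 set. Holding residue number constant doesn't hold length constant, and a linker near half size can keep activity that both extremes lose, possibly because they misfold. Support for that is limited to one enzyme, so treat 48 as your leading candidate and run all three beside wild type. Read the answer from the top performer: one full rescue shows that the sequence is dispensable for activity in your assay.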